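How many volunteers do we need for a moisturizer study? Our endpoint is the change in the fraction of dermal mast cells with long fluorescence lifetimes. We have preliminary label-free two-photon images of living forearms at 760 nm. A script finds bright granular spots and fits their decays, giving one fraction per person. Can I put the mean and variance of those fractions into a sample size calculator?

**Best answer:** Check the counts first. In living dermis, long-lifetime mast cells are about 2.5 to 2.7 times dimmer than short-lifetime ones, opposite to unsensitized cultures. Your script probably misses some, distorting both inputs.

Compare the groups at matched depths. Keeping power fixed and safe, multiply your exposure by the photons a fit needs divided by the dim group's current binned count. Rescan with that exposure and a lower detection threshold. A rising long-lifetime fraction reveals missed cells. Calculate your sample size from data collected once the fraction stops rising.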